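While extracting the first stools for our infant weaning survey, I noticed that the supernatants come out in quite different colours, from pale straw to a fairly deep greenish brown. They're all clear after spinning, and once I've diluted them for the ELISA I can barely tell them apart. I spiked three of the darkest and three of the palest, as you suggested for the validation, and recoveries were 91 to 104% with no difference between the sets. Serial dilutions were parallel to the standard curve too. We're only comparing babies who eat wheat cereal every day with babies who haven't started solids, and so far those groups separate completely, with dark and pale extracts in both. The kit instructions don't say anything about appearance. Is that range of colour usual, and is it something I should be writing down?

Yes, that range is usual, and you don't need to record it for this survey. Infant stool varies from yellow through green to brown with bile pigments, gut bacteria, transit time, type of milk, iron intake and solids, and some of that pigment comes through into the extract.

Colour would only matter if it interfered with the assay, and you have already tested that properly. Recoveries of 91 to 104% sit comfortably within the usual 80 to 120% limits, dark and pale extracts behave alike, and the dilutions are parallel. Both shades also occur in both feeding groups, so colour doesn't explain the separation. That is what I'd expect, since the little pigment left after dilution is washed away before the plate is read.

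Carry on with the same extraction and dilution, without any extra clean-up or colour scoring. One sentence in your validation notes, saying that extracts ranged from pale straw to greenish brown with no effect on recovery, will reassure the next person who notices it.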